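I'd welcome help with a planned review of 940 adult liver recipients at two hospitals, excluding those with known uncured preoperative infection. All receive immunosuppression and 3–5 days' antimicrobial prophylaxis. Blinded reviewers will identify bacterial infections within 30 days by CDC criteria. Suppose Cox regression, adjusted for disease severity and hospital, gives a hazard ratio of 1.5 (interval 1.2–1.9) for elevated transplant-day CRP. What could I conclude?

CRP is made by the liver, so in transplant recipients its level reflects the state of that organ as well as inflammation. Advanced cirrhosis can raise baseline CRP while blunting its response to infection, and sicker recipients also get more infections. Could elevated CRP therefore just be identifying worse liver disease? That would be a serious concern for a crude comparison, but your estimate is already adjusted for severity and hospital. Any remaining difference in severity would have to be quite strongly tied to both CRP and infection to produce the whole association. Blunted production in the sickest patients would tend to put high-risk people in the low-CRP group, weakening the association.

You could conclude that elevated transplant-day CRP is associated with about a 50% higher hazard of bacterial infection over the first 30 days, independently of measured severity and hospital, with the data compatible with an increase of roughly 20% to 90%. This applies to adults without known uncured infection who receive immunosuppression and prophylaxis like yours. Blinded review against CDC criteria makes it unlikely that knowledge of the CRP result drove the classification.

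Report CRP as a risk marker of moderate strength, and give the 30-day cumulative incidence in each group so that clinicians can see the absolute difference. That prognostic conclusion does not require CRP to cause infection, and whether these patients benefit from different prophylaxis would be a separate study.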